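Microtubules polymerizing at 37°C stick to hydrophilized Formvar electron microscopy grids with no sample present, even after a brief block on ice. Blocking with serum and albumin on ice, then with serum at 37°C, reduces this background but does not remove it. Even latex beads on blocked grids pick up some microtubules, though less often than at least one kind of isolated protein assembly does. It is tempting to block once on ice and read every contact with a sample particle as binding, but that risks counting background as an interaction.

**How should I block the grids?**

Adsorb your sample first. One workable recipe starts on ice with 10% goat serum for 10 minutes, then 5% bovine serum albumin for 3 minutes, both in 20 mM Tris-buffered saline, pH 7.5. Rinse in cold tubulin buffer, then block again with 10% goat serum for 15 minutes at 37°C before adding tubulin. Include protease inhibitor cocktail at 1:100 in both serum blocks. Samples can still change subtly during the warm assay.

**Does the second block have to be warm?**

The warm block is reportedly needed to suppress sticking, but is not known to beat an equally long one on ice. One unproven possibility is that warming exposes sticky sites that the cold block missed. Alternatively, a short cold block may simply be incomplete, and more time in serum would help at either temperature.

**Can I block entirely on ice for a heat-sensitive sample?**

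Keep the warm step by default, and check before changing it. Give duplicate sample-free grids the cold block, followed by the second serum block either on ice or at 37°C. Include unblocked grids to confirm that microtubules form and stick. Rinse all alike, expose them to one tubulin mix for 5 minutes at 37°C, and count microtubules in ten random fields per grid. If the second block lowers background as much on ice, do it there. Otherwise, keep it warm.

**Does this apply to my setup?**

The partial reduction holds for tubulin rich in microtubule-associated proteins, on Formvar carrying protein assemblies or beads. With other films or tubulin preparations, the benefit is unproven, so inspect blocked, sample-free grids first.

**When can I call a contact binding?**

Some tubulin preparations contain particles that sit on microtubules and resemble protein assemblies, so image tubulin alone and exclude such particles from your counts. Whichever block you use, prepare identically blocked grids carrying latex beads close to your particles in size, and compare the fraction of each that touches microtubules. Beads have a different surface, so they only estimate background. Treat contacts as evidence of binding only when your sample's rate clearly exceeds theirs.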